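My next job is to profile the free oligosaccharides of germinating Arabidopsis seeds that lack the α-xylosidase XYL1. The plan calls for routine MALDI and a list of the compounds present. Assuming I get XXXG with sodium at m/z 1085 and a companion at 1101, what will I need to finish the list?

I must check 1101 before calling it potassium. Extracts of these seeds contain oxidized XXXG, whose sodium adduct overlaps the potassium adduct of plain XXXG in routine MALDI. Negative-mode LC-MS/MS tells them apart, so I'll search for both 1061.341 (plain) and 1077.336 (oxidized), then fragment the heavier ion. A loss of 136 Da to give 941, instead of the usual 120 Da loss, identifies the oxidized sugar. I'll book that run and, meanwhile, list 1101 as either species or a mixture.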